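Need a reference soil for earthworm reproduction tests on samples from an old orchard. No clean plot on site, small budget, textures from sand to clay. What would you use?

I'd collect three clean local soils, a sand, a loam and a clay, and compare each orchard sample with its closest match. Texture and organic matter can shift reproduction as much as moderate contamination does, so a single reference could make a clean clay look toxic. Run OECD artificial soil alongside (10% peat, 20% kaolin, 70% sand, pH 6.0) to show that the worms meet the validity criteria.

Use a soil map to find the same soil series under unsprayed grassland, and check old maps or aerial photos to make sure it was never orchard. Aim for pH within about half a unit of your samples and similar organic matter. Take about 15 to 20 kg of each from the same depth as the samples. Screen them for copper, lead and arsenic, the usual orchard legacy, and for DDT residues if you can afford it.

Treat all the field soils alike. Sieve to 4 mm, freeze and thaw twice to kill native fauna, and wet each to the same suction as your artificial soil, about −40 hPa (pF 1.6). The usual 40 to 60% of water holding capacity can leave field soils too dry, especially clays, whose fine pores hold water tightly. Start near 70%, or 75% for fine soils, and adjust with a tensiometer. Add the last of the water box by box, since stirring wet soil compacts it. Use 500 g dry soil and ten adults per box, with the same feed throughout and at least four boxes per sample and eight per reference. A two-day avoidance test is a cheap early warning of an unsuitable reference, though only a reproduction run confirms it.

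If you can't find clean matches, make artificial soils with the sand, kaolin and peat adjusted to bracket your samples. That is cheap, but kaolin imitates field clay only roughly. LUFA 2.2 is a good purchase if comparison with other labs matters most, although it only represents your sandy end.

Whichever you choose, include the least contaminated orchard samples of each texture, often from headlands or between the old rows. Regressing juvenile counts on contaminant levels, with clay and organic matter as covariates, then gives you evidence that doesn't depend on a perfect reference.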